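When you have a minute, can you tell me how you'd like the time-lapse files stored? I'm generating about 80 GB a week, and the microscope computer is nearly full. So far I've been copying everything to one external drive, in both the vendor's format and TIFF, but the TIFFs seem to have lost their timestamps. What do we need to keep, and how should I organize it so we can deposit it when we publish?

Please keep the vendor files as the untouched master copies, since they hold the timestamps, calibration and acquisition settings. You can stop routinely exporting TIFFs, which could roughly halve your storage. The missing timestamps should still be in the originals, and Bio-Formats in Fiji can read them for most formats.

The urgent job is a second copy, because one external drive can fail without warning. Ask IT for about 5 TB of backed-up institutional storage, which covers a year at your rate, and make that the main home, with the drive as an extra copy. If that takes more than a few days, get a second drive and keep it elsewhere. Clear files from the microscope only once two copies are verified by checksum and you've opened a few. After that, transfer at the end of each session. A tool such as rclone can handle both copying and checking.

Use one folder per experiment, named with the date and a short description, such as YYYY-MM-DD_exp012_drug-test, with subfolders for raw data, analysis and results. Make the raw folder read-only, and don't rename files within multi-file datasets, as that can break their links. Keep one spreadsheet with a row per recording, giving the filename, cells, biological replicate, treatment, labels, frame interval, addition times and any reason for exclusion. Addition times matter especially, as the microscope often doesn't record them. Also keep ROIs or masks, extracted measurements, scripts and software versions. Intermediate images you can regenerate can go, as can the old TIFFs once you've confirmed that each has a readable original.

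For publication, I'd use the BioImage Archive, which is free and takes large datasets. Base your spreadsheet columns on its REMBI metadata guidelines now, and submission will be much easier. We can convert to OME-TIFF then if needed, and put the code on Zenodo. Try converting one file this week to check that the per-frame times and pixel size survive.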